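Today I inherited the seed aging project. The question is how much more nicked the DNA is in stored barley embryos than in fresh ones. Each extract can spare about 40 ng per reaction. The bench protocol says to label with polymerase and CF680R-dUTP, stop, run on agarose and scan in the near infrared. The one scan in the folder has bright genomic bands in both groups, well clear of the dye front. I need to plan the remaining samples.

The dye makes sense for less than 100 ng, but I cannot take those bands at face value. CF680R-dUTP stocks carry fluorescent impurities that end up at the genomic position, however far ahead the nucleotide runs. If that background equaled the true signal from fresh seed, a real fivefold rise would read as (5 + 1)/(1 + 1), or threefold. I would make storage look gentler than it is.

So I will add a P30 gel-filtration spin column between stopping and loading, for every tube. The old scan gives me only upper bounds on incorporation.

I do not know how much background our stock contributes. To find out, I will prepare full-dye controls, one without polymerase and one without DNA, and run each before and after the column. The purified lanes should be almost empty, or I will purify again.

Recovery may vary, so I will measure DNA after the spin, subtract the no-polymerase intensity and express signal per microgram. I will report stored relative to fresh, because labels do not map one to one onto nicks.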